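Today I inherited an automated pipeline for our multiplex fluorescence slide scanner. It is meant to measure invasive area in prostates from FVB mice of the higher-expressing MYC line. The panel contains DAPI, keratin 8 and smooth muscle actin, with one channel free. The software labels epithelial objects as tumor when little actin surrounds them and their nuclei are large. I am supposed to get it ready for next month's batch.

That free channel has to go to keratin 5. Low actin coverage will pick up cribriform glands that have not invaded, because their muscle vanishes ahead of their basal cells. Keratin 8 cannot rescue the call, as it lights up both in situ and invasive epithelium.

I will set the basal threshold using benign glands on each slide and let actin merely nominate objects for review. To enter the carcinoma total, an object must show infiltration of stroma or fat on adjacent H&E and contain no basal cells, including at another level. Averaging signal around the perimeter could hide one flattened cell, so I will inspect negatives myself. Confined objects with basal cells stay in situ. Buds entering stroma through actin gaps get a separate microinvasion total, with basal status attached.

The nuclear size filter must go. Buds from cribriform glands are less atypical than intraepithelial neoplasia, so it could discard the earliest invasion.

No validated size cutoffs exist. I will run trial slides with the new channel on and off, review the disagreements, and then lock the settings.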